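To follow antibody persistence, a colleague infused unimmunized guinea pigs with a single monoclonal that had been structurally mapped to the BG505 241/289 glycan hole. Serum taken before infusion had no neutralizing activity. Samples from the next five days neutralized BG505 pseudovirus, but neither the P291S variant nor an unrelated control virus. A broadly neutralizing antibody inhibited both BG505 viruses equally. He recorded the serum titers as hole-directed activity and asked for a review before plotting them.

A serum titer comes from whichever neutralizing antibodies are circulating, and it falls against a mutant when those antibodies can no longer bind well. After BG505 immunization, the circulating mixture is unknown. A fall against P291S could then reflect either hole antibodies or neighboring C3/V4 antibodies, since the mutation blocks both. Distinguishing them calls for separate knock-ins and C3/V4 mutants.

These animals, however, were never immunized. Their only Env-specific antibody is the infused monoclonal, whose footprint is known, so there is no C3/V4 response to mislabel. The negative baseline sera and control virus argue against nonspecific inhibition, while the broadly neutralizing control shows that the variant is not generally resistant.

His interpretation is right, and he should proceed. He can document the escape as 100 × P291S ID50 / parent ID50, substituting the lowest tested reciprocal dilution for the undetectable mutant titer and reporting the result as an upper bound. He should then plot parent ID50 on a logarithmic axis against time since infusion and label it hole-directed neutralization. A larger mutant panel would consume serum without altering that conclusion.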